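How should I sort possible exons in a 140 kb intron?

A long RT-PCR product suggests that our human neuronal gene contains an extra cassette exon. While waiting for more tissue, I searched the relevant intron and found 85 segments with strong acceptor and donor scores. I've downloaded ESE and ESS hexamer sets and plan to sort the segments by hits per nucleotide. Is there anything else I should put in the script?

A quick sort like that will promote ordinary intron from patches that happen to have many enhancers and few silencers, and it may bury a true exon in a less favorable patch. Composition can vary a lot over 140 kb. What you want to know is how much each segment differs from the sequence right beside it, because real exons usually differ and most pseudo-exons don't.

Have the script do the following for the ESE set and again for the ESS set:

1. Cut out the segment on the sense strand, minus three bases at each edge.
2. Step back 20 bases from its original start and collect the preceding 100. Step forward 6 from its original end and collect the next 100. This avoids the biased composition of the splice signals.
3. Make a Boolean mask for each of these three strings, setting a position to true if any hexamer covers it. Overlaps earn nothing extra.
4. Set De to the mean of the segment's mask, and Di to the mean over both flank masks.
5. Return (De − Di) / max(De, Di), or 0 if the denominator is 0.

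Suppose two segments both have ESS coverage of 0.12. With flanks at 0.12, one scores 0. With flanks at 0.24, the other scores −0.5 and is the better bet, although their interiors look equally good. Expect a substantial improvement for silencers and a modest one for enhancers.

Try ESE above +0.14 and ESS below −0.22 initially, then tune by cross-validation on known exons and repeat-free pseudo-exons. An ROC area around 0.75 is realistic.

Check repeats too. Unused antisense Alus score about −0.4 for ESS, just like real exons, so compare those hits with other Alu pseudo-exons. Print a warning for segments under 46 bases or adjoining introns under 126, which are outside the validated range. If your cassette is seldom included, its score may be weak, so sequence that PCR product when you can.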